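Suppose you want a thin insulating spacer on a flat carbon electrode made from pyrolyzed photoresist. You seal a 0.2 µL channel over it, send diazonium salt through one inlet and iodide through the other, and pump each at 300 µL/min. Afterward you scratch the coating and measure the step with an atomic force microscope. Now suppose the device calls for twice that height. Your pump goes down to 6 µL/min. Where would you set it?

Many of you will choose six, to give the chemistry more time. But ask what else that time produces. Making aryl radicals this way also makes iodine, and iodine catches those radicals almost every time they meet. Let it pile up and you can mix beautifully while starving the surface. You may end up with a single layer at either end of the dial, with the thickest coating somewhere between.

So divide your channel volume by the sum of both flows. At six per inlet, the liquid stays a whole second. A better opening guess is a fifth of a second, which means thirty per inlet. Try fifteen, thirty and sixty for the same duration, measure at the same place, and keep going until you have a thinner film on each side of your best.

Do make that check. The guess is borrowed from limited work on graphite, and iodine's role is inferred from kinetics and modeling.

After that, leave the dial alone and use the clock. Extra running time brings fresh radicals without making the solution richer in iodine. Be patient, because the later layers can take hours.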